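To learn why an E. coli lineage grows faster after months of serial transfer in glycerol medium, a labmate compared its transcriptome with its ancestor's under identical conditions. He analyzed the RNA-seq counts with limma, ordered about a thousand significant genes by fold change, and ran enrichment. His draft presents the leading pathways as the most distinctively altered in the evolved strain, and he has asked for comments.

Those pathways may lead because their genes move readily under any perturbation, including mutation. Small but exceptional shifts in constrained pathways could be hidden. Estimate each gene's transcriptional plasticity, its expression spread corrected for mean level, from hundreds of diverse E. coli samples. If larger changes accompany higher plasticity, fit log10|log2 fold change| against log10 plasticity by LOESS for each direction. Redo the enrichment with genes ordered by how far they exceed the fitted magnitude, as a ratio carrying the original sign. Present both rankings and test newcomers separately.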